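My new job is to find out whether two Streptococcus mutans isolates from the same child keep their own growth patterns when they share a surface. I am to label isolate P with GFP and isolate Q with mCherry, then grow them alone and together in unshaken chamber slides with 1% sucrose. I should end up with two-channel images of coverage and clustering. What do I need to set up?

I should image each labeled strain beside its unlabeled parent, and assign colors only among those that match. An isolate can grow confluently with a GFP construct but clump with an mCherry construct, so Q's apparent habit could be my own doing.

That means three independent cultures without antibiotic, plus the labeled strains under selection if I'll use it. I'll confirm fluorescence and take at least five brightfield fields per sample. If Q-mCherry differs beyond replicate variation, I'll check Q-GFP and P-mCherry as the alternative pair.

Is switching sure to work? No, it is only the first thing to try. Some isolates aggregate with either label, and the cause could lie in the plasmid, marker, selection or a mutation rather than the protein. The parent decides what is normal. If neither color matches it, I'll recheck with a fresh transformant, vector or marker.

Passing alone doesn't guarantee neutrality in a mixture either, so with four passing strains I'll run both color arrangements. I'll mix 1:1 at the single-strain total inoculum and compare each partner with that same labeled strain grown alone.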